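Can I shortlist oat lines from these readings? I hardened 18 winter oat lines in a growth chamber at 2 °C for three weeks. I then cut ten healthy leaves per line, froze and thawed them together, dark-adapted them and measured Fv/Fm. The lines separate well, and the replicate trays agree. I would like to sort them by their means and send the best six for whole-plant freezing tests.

Yes, sorting by mean Fv/Fm is a reasonable way to make that shortlist.

Chamber hardening becomes a concern when the crop is winter wheat or triticale. In those hardier cereals, freshly hardened leaves tend to be poor guides to plant survival, possibly because their photosynthetic membranes need natural freezing before they reflect the tolerance of the whole plant. That explanation is unproven, but the practical response is to collect undamaged field leaves in late winter, after weeks of frost.

Your plants are oats. In less hardy cereals such as oats and barley, hardening above freezing followed by Fv/Fm can be enough, so you have no reason to repeat the work outdoors in February.

Calculate Fv/Fm = (Fm − Fo)/Fm for each leaf, where Fo and Fm are minimum and maximum fluorescence. Average within trays and then within lines, and report standard errors. Higher values mean less freezing injury, so take the top six. The whole-plant tests you have already planned will show whether those choices hold up.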